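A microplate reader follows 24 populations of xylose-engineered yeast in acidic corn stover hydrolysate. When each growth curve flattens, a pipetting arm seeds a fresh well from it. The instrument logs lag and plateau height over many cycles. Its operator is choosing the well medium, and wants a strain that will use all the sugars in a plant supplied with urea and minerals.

Each curve records cells consuming hexoses, then acetate, then xylose, until something runs short. Variants gain ground through the phases that actually occur. If urea wells flatten before xylose, selection can therefore improve tolerance while leaving xylose use untouched.

It follows that most wells should get 10 g/L yeast extract to prolong growth. Reseed at a cuvette-equivalent OD600 of 0.1 or less, so that numbers cannot replace adaptation. Because only some resulting isolates will also finish on urea, screen them in concentrated plant medium. The mechanism remains tentative, so verify residual xylose directly.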